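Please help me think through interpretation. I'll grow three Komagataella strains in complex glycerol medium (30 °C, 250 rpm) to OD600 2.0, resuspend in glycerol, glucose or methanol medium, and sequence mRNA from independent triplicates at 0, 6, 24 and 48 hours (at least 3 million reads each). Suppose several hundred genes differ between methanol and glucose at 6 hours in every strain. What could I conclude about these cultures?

I start with the cells, which at OD600 2.0 in well-shaken complex glycerol medium should still be growing actively, far below the densities Komagataella can reach. Could that starting density shape the profiles? It will influence the baseline, but the methanol and glucose cultures inherit the same baseline. To undermine the comparison, it would have to put them in an unusual state, such as starvation or severe oxygen limitation, and that is unlikely here. A dense fermenter might respond differently, but that doesn't weaken a conclusion about these flasks.

Next I follow the carbon through the transfer. A little glycerol will travel with the pellet and could delay methanol induction, while some methanol will evaporate and glucose will be consumed. Residual glycerol should be used up early, and at ordinary feed concentrations neither new substrate should be gone by six hours. Depletion matters much more when I interpret 24 and 48 hours.

Then I follow the RNA. Most yeast messages turn over within minutes to tens of minutes, so the six-hour pool reflects the new medium. Three million reads across roughly 5,000 genes averages about 600 per gene. Some rare transcripts will be missed, and abundant methanol transcripts such as AOX1 will take a larger share of reads, but standard normalisation for library composition handles that when most genes are unchanged.

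I can conclude that, under these conditions, all three strains adopt substantially different transcriptional states on methanol and glucose within six hours. I would expect methanol oxidation, formaldehyde metabolism and peroxisome genes to be higher on methanol, with growth-related genes probably lower. That response includes methanol induction, relief of glucose repression and the accompanying change in growth rate. The glycerol and time-zero samples will help show which medium moved each gene, and comparing the lists will show how much of the response the strains share.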